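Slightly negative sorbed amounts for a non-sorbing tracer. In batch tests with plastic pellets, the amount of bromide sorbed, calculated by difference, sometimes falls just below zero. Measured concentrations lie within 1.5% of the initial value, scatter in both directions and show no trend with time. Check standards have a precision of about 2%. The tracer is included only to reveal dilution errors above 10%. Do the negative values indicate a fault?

No, small negative values are expected for a tracer that does not sorb. The sorbed amount is the difference between two nearly equal concentrations, so ordinary measurement noise will put it below zero about half the time.

Deviations within 1.5% are consistent with the 2% precision of the check standards, and scatter in both directions with no time trend gives no sign of evaporation, dilution or drift. A dilution error of 10% would be about five times the analytical precision and would stand out clearly, so the tracer has done its job.

Keep the negative values as calculated, since deleting them or setting them to zero would bias the mean upwards. The clearest presentation is bromide recovery as a percentage of the initial concentration, here 98.5 to 101.5%, with a statement that no sorption or dilution error was detected. No correction or repeat is needed.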